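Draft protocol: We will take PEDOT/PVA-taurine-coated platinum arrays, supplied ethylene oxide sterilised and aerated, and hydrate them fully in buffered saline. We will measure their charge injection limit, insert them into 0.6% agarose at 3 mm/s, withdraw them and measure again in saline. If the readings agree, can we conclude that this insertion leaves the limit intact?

Comments: A before-and-after comparison misleads when additional processing falls between its readings. Drying and ethylene oxide tend to lower this coating's limit, even with charge storage capacity apparently unchanged, so an as-fabricated reference would mix that loss with any insertion effect.

Your arrays arrive already sterilised, however, and only insertion and withdrawal separate the readings. Agreement would support your conclusion. Proceed as drafted:

1. Pulse the hydrated arrays at a fixed phase width to find their limit.
2. Insert, withdraw and repeat identically.
3. Compare each array with its own first reading, which is already the sterilised, rehydrated baseline.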